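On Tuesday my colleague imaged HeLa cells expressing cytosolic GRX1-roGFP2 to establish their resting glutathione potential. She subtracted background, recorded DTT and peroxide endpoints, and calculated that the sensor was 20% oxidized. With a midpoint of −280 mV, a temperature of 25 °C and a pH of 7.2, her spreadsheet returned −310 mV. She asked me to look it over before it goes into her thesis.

The usual approach gives the fusion free roGFP2's midpoint because glutaredoxin is only a catalyst, but this overlooks that attaching a domain changes the protein. With GRX1 at the N-terminus, the midpoint is nearer −290 mV, so her answer is about 10 mV too oxidizing.

She should calculate E = −290 + 12.85 ln(0.20/0.80) − 59.16 × 0.2, giving about −320 mV, and state the midpoint and pH. The shift has limited independent support, so she would do well to titrate free and fused proteins together in DTT redox buffers and adopt her fusion's fitted value.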